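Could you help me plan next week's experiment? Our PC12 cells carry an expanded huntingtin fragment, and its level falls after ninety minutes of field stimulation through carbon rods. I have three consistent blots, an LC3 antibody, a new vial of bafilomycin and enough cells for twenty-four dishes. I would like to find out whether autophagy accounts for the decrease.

First establish that bafilomycin works while you stimulate. Stimulation can nearly abolish the drug's LC3-II signal, so a pilot in resting cells could falsely reassure you. Support for this is limited, so test your own rig.

Cross drug or vehicle with stimulation or sham, keep the drug present throughout, and collect all dishes immediately at minute ninety. Blot LC3-II against a loading control. Bafilomycin should raise it above the matching vehicle in shams, and comparably under stimulation. If that rise shrinks substantially, huntingtin loss despite the drug cannot be called autophagy-independent.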